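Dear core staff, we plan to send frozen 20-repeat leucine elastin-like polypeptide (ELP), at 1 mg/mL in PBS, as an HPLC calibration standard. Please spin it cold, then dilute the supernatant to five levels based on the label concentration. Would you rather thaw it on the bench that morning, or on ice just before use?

Your calibration relies on a concentration assigned before a cleanup. Whenever some analyte can enter the rejected fraction, what remains falls short of its label. We see this in lipid work, where a hexane wash intended for fat also carries off ceramides. In your case the spin could remove aggregated ELP, making the standards weak and every unknown read too high.

We'd thaw on ice. Short, hydrophobic ELPs can stay aggregated well below their assembly temperature, even when longer versions redissolve without trouble. Yours may assemble at 15–20 °C, so we'll minimize time at room temperature. It is also above the roughly 0.4 mg/mL where losses become likelier, and thawed stocks can already contain aggregates. We'll therefore bath sonicate on ice for 30 minutes before spinning.

Labs report differing behaviour, so please check an unspun aliquot with us by dynamic light scattering at 5 °C. Dissolved chains should measure below about 10 nm. If particles of hundreds of nanometers remain, we'll add a measured volume of cold buffer and sonicate again.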